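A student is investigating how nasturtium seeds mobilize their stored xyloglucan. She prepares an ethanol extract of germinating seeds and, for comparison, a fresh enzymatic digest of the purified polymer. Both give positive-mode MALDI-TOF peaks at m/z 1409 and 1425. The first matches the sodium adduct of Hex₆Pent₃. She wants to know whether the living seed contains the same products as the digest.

Question 1. The customary reading makes 1425 a potassium adduct in both samples. Why is that unsafe?

Answer. The sodium adduct of the sugar with one extra oxygen lies just 0.021 Da away, too close for routine TOF to separate. Potassium is reasonable for the fresh digest, but assuming it for the seed could hide a different product.

Question 2. Which measurement distinguishes the possibilities?

Answer. She should examine both samples by high-resolution LC-MS/MS in negative mode. Unmodified sugar gives [M−H]⁻ at 1385.447, whichever metal it carried in MALDI. Oxidized sugar remains 15.995 Da heavier, at 1401.442. Fragmentation of that ion to 1265, a loss of 136 Da rather than the ordinary 120, would locate the oxygen on the reducing-end hexose.

Question 3. What limits her conclusions?

Answer. Substantial oxidation is known from germinating Arabidopsis seeds lacking α-xylosidase, and nasturtium may differ. She should extract an unmodified standard alongside her seeds to check for oxidation at the bench. She also needs calibration standards before stating proportions, because oxidized sugars may respond more strongly.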